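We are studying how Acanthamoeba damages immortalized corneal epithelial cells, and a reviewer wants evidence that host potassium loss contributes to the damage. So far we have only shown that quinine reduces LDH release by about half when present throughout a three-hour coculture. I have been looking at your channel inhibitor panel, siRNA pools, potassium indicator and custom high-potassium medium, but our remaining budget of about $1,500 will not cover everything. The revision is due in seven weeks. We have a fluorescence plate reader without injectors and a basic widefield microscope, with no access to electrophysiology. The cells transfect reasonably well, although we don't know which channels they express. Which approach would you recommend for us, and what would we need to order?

I'd spend the money on high-potassium medium and the potassium indicator. Together they test whether host cells lose potassium and whether that matters. More inhibitors would share quinine's weakness of possibly acting on the amoebae, and siRNA is a gamble without a candidate channel.

Get a quote for these, in priority order:

1. Order isotonic medium with about 135 mM potassium replacing sodium, a matched 5 mM version and an NMDG-substituted control. Homemade buffers will do if cost or delivery time is a problem.
2. Choose a cell-permeant indicator that suits your filters, such as IPG-4 AM, plus Pluronic F-127.
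3. Add nigericin as a potassium-loss control and a far-red dead-cell dye.

In weeks one and two, pilot 5, 45, 90 and 135 mM potassium, checking host tolerance and amoebic motility and attachment. Use weeks three to five for three independent LDH experiments, with spontaneous and maximum release in each medium, and for imaging. Load only the host cells, wash, add amoebae by hand and image every five minutes beside uninfected wells. Look for signal falling before dead-cell dye enters, since ruptured cells lose both potassium and indicator.

Also pretreat each partner separately with quinine and wash it out, although reversible block makes a negative inconclusive. Consider siRNA only if the reviewer requires a named channel, after checking expression by qPCR.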